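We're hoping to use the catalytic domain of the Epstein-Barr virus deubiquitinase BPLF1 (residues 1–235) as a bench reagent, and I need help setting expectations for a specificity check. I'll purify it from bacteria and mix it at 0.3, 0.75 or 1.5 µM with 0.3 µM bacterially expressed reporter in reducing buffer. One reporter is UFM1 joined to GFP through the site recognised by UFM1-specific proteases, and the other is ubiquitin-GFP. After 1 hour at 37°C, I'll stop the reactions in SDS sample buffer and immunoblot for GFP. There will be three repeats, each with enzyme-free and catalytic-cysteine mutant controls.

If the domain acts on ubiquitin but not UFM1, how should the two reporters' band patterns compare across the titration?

Ubiquitin-GFP should shift from roughly 35 kDa to free GFP at about 27 kDa, while UFM1-GFP should remain at roughly 36 kDa at every dose. With one to five enzyme molecules per substrate for an hour, ubiquitin cleavage may well be complete even at 0.3 µM. Any remaining fusion should fade as the enzyme concentration rises.

Could so much enzyme bring along enough bacterial protease to clip the UFM1 reporter and blur the contrast? That would require a cut close to the junction. E. coli has no UFM1-processing system, and nonspecific clipping should also appear with the similarly purified cysteine mutant. Any free GFP already in the reporter stock will show in the enzyme-free lane. Such background is unlikely to be substantial, and your controls would identify it.

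Expect a clear contrast, then. Ubiquitin-GFP will be largely or wholly converted to free GFP by the active domain and remain intact in both controls, while the UFM1-GFP lanes will match their controls all the way to 1.5 µM.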